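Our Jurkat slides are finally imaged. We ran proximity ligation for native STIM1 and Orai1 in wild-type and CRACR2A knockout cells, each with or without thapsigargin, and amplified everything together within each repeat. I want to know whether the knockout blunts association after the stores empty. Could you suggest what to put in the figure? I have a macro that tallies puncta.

Quantify punctum area and intensity as well as number, then let your wild-type controls choose the main plot. Emptying stores can enlarge puncta while the tally stays level, so your macro could miss real association. Using one threshold from single-antibody controls, run Fiji's Analyze Particles without watershed. Mean area is each cell's positive area divided by its count. Before viewing knockout results, pick the measure that most repeatably separates treated from untreated wild-type cells. This check is necessary because counts rise in some labs and not others, for reasons nobody has established.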